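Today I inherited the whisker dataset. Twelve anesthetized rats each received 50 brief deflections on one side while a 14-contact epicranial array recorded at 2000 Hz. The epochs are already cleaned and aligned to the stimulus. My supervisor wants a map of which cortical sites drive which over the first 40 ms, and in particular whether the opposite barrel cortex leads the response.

My first instinct is to give one General Linear Kalman Filter all 50 epochs at once. At this rate, though, with adaptation constants around 0.02, that can overfit and bury the real source among false connections. Small residuals wouldn't warn me. Instead I will run it on one epoch at a time at 0.02, convert each result to squared partial directed coherence, and average those maps before ranking outflows. I must report that this delays the peaks somewhat. If I later need a joint fit, I'll first downsample to about 500 Hz with proportionally fewer lags.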